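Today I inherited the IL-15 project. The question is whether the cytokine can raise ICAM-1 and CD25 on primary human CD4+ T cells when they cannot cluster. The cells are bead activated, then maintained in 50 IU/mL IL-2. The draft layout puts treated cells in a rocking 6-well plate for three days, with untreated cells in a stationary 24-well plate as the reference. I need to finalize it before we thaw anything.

My main worry is the reference. Rocking alone may pull both markers down, and neither the earlier activation nor the IL-2 guarantees against it. If IL-15 lifts them from that lower starting point, they might only reach the stationary level, and I would wrongly conclude that the response needs clustering.

I need four arms from each donor's activated pool: untreated and treated, each both rocked and stationary. Plates, volumes and densities must match, because wider wells can reduce contact by themselves. I'll stain at the split, at 48 hours and at 72 hours, recording intensity over all live singlets as well as percent positive.

First I'll calculate log2(rocked / stationary) for the untreated intensities, which I expect to be negative. Then I'll calculate log2(treated / untreated) within each motion condition and compare those responses within donors. I'll also verify that rocking leaves fewer clusters without killing cells.

Support for the drop is slim and other groups' findings are mixed, so a pilot comes first. If the baseline does fall, any claim about contact will need separate support, such as LFA-1 blockade in stationary wells.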